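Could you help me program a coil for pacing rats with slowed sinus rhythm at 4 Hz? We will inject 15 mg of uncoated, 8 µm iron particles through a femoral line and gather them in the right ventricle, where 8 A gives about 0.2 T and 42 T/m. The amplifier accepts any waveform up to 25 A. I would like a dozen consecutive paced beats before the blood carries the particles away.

You are asking one force both to confine loose objects and to make them hit something. Those jobs conflict, because confinement favours an unbroken pull, whereas a fresh collision requires some slack beforehand. A design chosen to lose nothing tends to leave nothing free to move.

In the ventricle, it is probably the particles' sudden arrival at the wall that starts a beat. If you guard against blood flow with a modest holding current or very short gaps, you will keep the particles and forfeit nearly all capture.

So program two stages, and put up with washout in the second. First, run a steady 8 A during injection and for 30–60 seconds afterward. Then switch to square pulses, starting at 16 A for 40 ms, with the field entirely off for the remaining 210 ms. Avoid ramps and sine waves. Each edge takes roughly the inductance times the current change divided by the driver voltage, and about 20 ms is fast enough. Use a low-coercivity core and verify that the current reaches zero.

These are starting values, not a proven optimum, but a dozen beats takes only three seconds and is a realistic aim. Count them on arterial pressure. If you later slow the rate, keep the pulse at 30–60 ms and give all the extra time to the off period.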